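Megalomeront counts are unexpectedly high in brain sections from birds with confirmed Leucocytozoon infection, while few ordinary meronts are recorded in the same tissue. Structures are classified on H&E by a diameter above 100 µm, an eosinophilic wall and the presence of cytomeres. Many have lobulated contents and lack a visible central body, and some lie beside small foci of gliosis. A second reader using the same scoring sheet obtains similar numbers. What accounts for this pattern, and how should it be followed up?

My best bet is that many are clusters of ordinary meronts packed inside blood vessels. These can reach 200 to 300 µm, with the vessel wall mimicking a capsule, so they meet all three criteria. That would explain the lobulation, missing central body (the enlarged host nucleus) and scarce meronts, although how often clusters occur is unknown. Your second reader shows that the sheet is reproducible, but would share any misclassification.

Other explanations are worth checking:

- Haemoproteus megalomeronts from an undetected co-infection also lack a central body.
- True Leucocytozoon megalomeronts may be cut away from the nucleus.
- Large structures may be counted repeatedly across levels or lobes. Count each enclosing wall once, on one section per block.
- Sarcocystis or other coccidia may contain crescent-shaped zoites resembling cytomeres. Check under oil immersion and with PAS.

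Single meronts are also easily missed on H&E and develop mainly in liver and kidney. Gliosis could reflect vascular obstruction or rupture, but does not identify the stage.

Follow 10 to 20 structures from several birds through serial sections, looking for a central body. Scan the H&E, mark the targets and stain adjacent 2 µm sections for alpha-smooth muscle actin, with normal vessels as controls. Look for labelling in or around the wall, a flat to cuboidal lining, erythrocytes inside an intact wall and vascular branches. Several features should agree, since capsules can contain actin and ruptured megalomeronts admit blood. Add 18S rRNA in situ hybridization for each genus, with positive controls, to identify the parasite, though not its stage.

Also revisit how infection was confirmed. Look for pigmented gametocytes in blood films and double peaks in cytochrome b traces, and use PCR that separates the genera, because general assays often miss mixed infections. Negative blood does not exclude tissue stages. If hybridization is unavailable or fails, microdissect the structures and sequence a short target, ideally under 200 bp.

Add these features to the sheet and rescore blind before linking structures to lesions. Record "intravascular meront cluster" when actin and anatomy agree, noting any occlusion, and "megalomeront" for one enlarged host cell with a central body. Otherwise use "large exo-erythrocytic structure, stage undetermined". The central body rule does not apply to Haemoproteus or to L. caulleryi in chickens.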